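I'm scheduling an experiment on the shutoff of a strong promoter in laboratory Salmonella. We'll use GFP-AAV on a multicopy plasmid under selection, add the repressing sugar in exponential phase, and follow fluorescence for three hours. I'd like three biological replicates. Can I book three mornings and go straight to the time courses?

Your timetable depends on a tag behaving as advertised, and advertised behaviour can be too rosy outside the class of systems that produced it. For these tags, the risky move is from plasmid to chromosome. A single copy can be invisible with AAV, probably because its small protein output is degraded before maturing. Labs differ on this, so a chromosomal project should check, beginning with ASV, especially for sensitive mNeonGreen, whose half-life is then only about an hour.

You are staying with strongly expressed GFP on a multicopy plasmid, where AAV reporters are readily measured. Book the three mornings, with no time added for comparing tags. Start each from an independent colony, include your usual untreated and nonfluorescent cultures, and read every ten minutes. Subtract background, normalise to optical density, and treat each morning as one replicate.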